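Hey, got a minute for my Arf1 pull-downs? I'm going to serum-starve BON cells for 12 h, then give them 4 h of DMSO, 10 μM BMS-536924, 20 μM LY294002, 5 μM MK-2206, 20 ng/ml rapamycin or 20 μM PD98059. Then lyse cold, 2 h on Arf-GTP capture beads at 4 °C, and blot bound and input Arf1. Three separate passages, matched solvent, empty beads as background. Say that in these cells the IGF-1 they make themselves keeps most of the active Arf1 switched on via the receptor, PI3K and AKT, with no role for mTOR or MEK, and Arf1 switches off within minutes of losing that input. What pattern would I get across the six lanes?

You'd get three strong lanes and three weak ones. Bound Arf1 should be high with DMSO, clearly reduced with BMS-536924, LY294002 and MK-2206, and about at the DMSO level with rapamycin and PD98059. Input Arf1 should be similar throughout, with little on the empty beads.

Starvation removes serum growth factors, but the cells keep supplying their own IGF-1, so the control stays active. BMS-536924 blocks the receptor, LY294002 blocks PI3K and MK-2206 blocks AKT, each interrupting the same chain. Since Arf1 switches off within minutes, four hours is ample. Expect some residual signal in those lanes, because the pathway sustains most of the active pool rather than all of it. Rapamycin and PD98059 act on mTORC1 and MEK, which in your scenario don't feed into Arf1.

Could a lane stay strong just because its drug didn't work? That would require poor inhibition at ordinary working concentrations of cell-permeable compounds, including roughly 22 nM rapamycin, which is plenty for mTORC1. Nothing in your setup suggests that, and with mTOR and MEK uninvolved, those two lanes would stay strong whether inhibition was partial or complete.

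Once you normalise bound to input, all three passages should give the same order across the gel: high, low, low, low, high, high.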